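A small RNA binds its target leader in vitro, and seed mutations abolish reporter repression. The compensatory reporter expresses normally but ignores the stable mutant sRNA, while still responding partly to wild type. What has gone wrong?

Most likely the compensatory change misses bases that the seed really pairs with, either at a second site or because the prediction is wrong. Binding in vitro does not establish the site or register.

I would consider these causes, in order:

- The seed pairs at two sites. Mutating it breaks both duplexes, but you repaired only one, while the untouched site still responds to wild type. How often rescue needs both is unknown. Mask the top site, rerun IntaRNA across the leader and early coding region, and keep weak matches. Compensate candidates singly and together, testing both sRNAs. A specificity switch only in the combined reporter implicates both sites.
- The predicted site or register is wrong. Inspect suboptimal duplexes, then move the mutation to the site you confirm.
- The site is right, but the swap is poor. The new duplex may be too weak, while G-U wobbles preserve some wild-type pairing. Try swapping two or three central G-C pairs to C-G.
- The mutant sRNA is stable but misfolded or poorly bound by its chaperone. Check its predicted fold and choose substitutions that leave the seed exposed.

The quickest bench test is a gel shift of all four RNA combinations. If the compensated pair binds poorly, footprint the wild-type leader with lead(II) or RNase T1, with and without sRNA, before redesigning. If it binds well, suspect an unrepaired second site, accessibility or chaperone loading in cells.

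If footprinting is impractical, disrupt each candidate site separately and together, sparing the ribosome binding site. Should repression survive all of those changes, test for an indirect effect by translating the reporter in a purified system with and without sRNA.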